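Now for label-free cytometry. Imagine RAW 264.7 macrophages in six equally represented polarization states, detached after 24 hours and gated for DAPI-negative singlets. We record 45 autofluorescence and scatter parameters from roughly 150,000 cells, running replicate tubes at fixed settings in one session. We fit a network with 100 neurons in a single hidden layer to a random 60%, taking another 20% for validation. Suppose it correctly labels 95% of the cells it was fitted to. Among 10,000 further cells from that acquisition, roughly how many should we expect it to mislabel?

Because the 95% comes from the training cells, we should ask how much of it could be memorisation. With 45 inputs, 100 hidden neurons and six outputs, we have about 5,200 adjustable weights and biases. We fit these to roughly 90,000 cells, or about 17 cells per parameter. A network of that size has little room to memorise individual cells, and most of its accuracy must come from patterns shared across each state. We would expect the drop on unseen cells to be small, roughly a percentage point or less, and our 30,000 validation cells will show it directly.

The further cells also come from the same tubes, session, settings and gates. Since we chose the training cells at random, both sets follow the same distribution, and the error rate should carry over at close to 5%. Counting variation alone gives a standard deviation of about 22 errors in 10,000. We should therefore expect roughly 500 mislabelled cells, perhaps nearer 600 given the slight optimism of a training score.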